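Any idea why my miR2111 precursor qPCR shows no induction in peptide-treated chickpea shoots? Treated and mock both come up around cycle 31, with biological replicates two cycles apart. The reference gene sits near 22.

Most likely the assay is too noisy to see a modest induction. Precursors are scarce, and a two-cycle spread is about fourfold, enough to hide a response if it remains after normalisation. I'd check these in order:

1. The signal may be near background. Run no-RT and no-template controls, melt curves and a dilution series. Controls within about five cycles suggest genomic DNA, contamination or primer dimers, calling for DNase, fresh reagents or new primers. If technical replicates differ by over half a cycle, use more RNA or gene-specific reverse transcription.
2. You may be measuring the wrong locus or tissue. Legumes generally have several MIR2111 loci with unequal expression, so test each. Sample expanded leaves, since expression is mainly in leaf veins.
3. The plants may vary, or you may have missed the peak. Nitrate and rhizobia lower miR2111, while phosphate starvation raises it. Use uninoculated plants with uniform nutrition, pool three or four per replicate, and sample at 6, 24 and 48 hours with matched mocks.
4. Induction may not be the expected response. CEPs should raise miR2111, though starved plants may already be near maximum, whereas autoregulatory CLEs should lower it.

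Start with the controls on your existing RNA. If the precursor stays marginal, measure mature miR2111 by stem-loop RT-qPCR, using an extraction that retains small RNAs, and look for the opposite change in root TML transcripts.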